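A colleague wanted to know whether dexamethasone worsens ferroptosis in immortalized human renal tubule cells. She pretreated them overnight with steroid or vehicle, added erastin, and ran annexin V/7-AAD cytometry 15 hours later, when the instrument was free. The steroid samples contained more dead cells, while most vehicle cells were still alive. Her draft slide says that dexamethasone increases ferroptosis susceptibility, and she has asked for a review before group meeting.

The slide should say "at 15 hours," because the fate of most control cells is still unknown. One might assume that the steroid group simply stays ahead until controls catch up, but controls can pass it within several hours. Dexamethasone drains glutathione, favoring early death, yet also raises ferritin and restricts the ferrous iron needed for lipid peroxidation. That second action appears to win later.

The essential repeat is a time course with unchanged pretreatment, running from death onset to extensive control death. Harvests at 12, 16, 20, 24, and 30 hours would be a reasonable start. Counting double-negative cells as viable, she should calculate this for every replicate and harvest:

R = viable fraction with steroid and erastin / viable fraction with vehicle and erastin.

A reversal requires a treatment-by-time interaction, with R below 1 early and above 1 late. Area under the curve or time to half-maximal death could conceal it.

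Any late advantage should also appear as lower LDH release and C11-BODIPY oxidation, and both ferrostatin-1 and deferoxamine should rescue death. If cumulative death drops within a group, she should look for lost cells or regrowth.

Alongside glutathione, she should measure ferritin heavy chain and labile iron in both phases, with steroid-only controls. For iron, she can apply 1 µM FerroOrange for 30 minutes in serum-free medium and read immediately without washing. A stronger ferritin band cannot establish protection, since it may appear while cells are still sensitized.

She should then compare inducers, allowing for differing exposure times. Protection may extend to sorafenib and FINO2 yet be absent with RSL3 or FIN56. Finally, she should vary the steroid dose and knock down the glucocorticoid receptor, which should remove protection and blunt ferritin induction.

Reversal is documented in only one line, and iron's role remains correlative until tested by ferritin knockdown or iron repletion. Any animal follow-up should assess injury, kidney function, and inflammation separately.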